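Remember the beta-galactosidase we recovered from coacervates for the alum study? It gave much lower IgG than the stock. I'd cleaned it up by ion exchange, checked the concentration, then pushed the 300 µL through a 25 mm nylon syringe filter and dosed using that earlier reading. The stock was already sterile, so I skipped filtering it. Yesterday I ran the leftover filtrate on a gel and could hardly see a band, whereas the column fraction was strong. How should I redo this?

Redo it with a small, low-binding filter and measure the concentration after filtration. The strong column fraction and nearly blank filtrate point to loss in the filter: nylon binds protein, and a 25 mm unit is a lot of membrane for 300 µL. The animals were very probably underdosed, so the IgG result doesn't tell you whether coacervation harmed the antigen.

Use a 4 mm, 0.22 µm PES or hydrophilic PVDF syringe filter, or a sterile cellulose acetate spin filter. Rinse it with sterile buffer, collect into a low-binding tube, and prepare about 30% extra for losses and assays. Put the stock into the same buffer and filter it identically.

Before risking recovered material, trial this with 300 µL of stock at the same concentration. Compare equal volumes before and after by gel and ONPG activity, looking for roughly 85% recovery or better. Running the old nylon filter alongside should confirm the cause in an afternoon.

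If stock passes but recovered protein still disappears, suspect aggregates or residual polymer complexes. Spin the unfiltered fraction at about 15,000 × g for 10 minutes and check for protein in the pellet. Complexes may need more salt to dissociate before the column. If filtration remains costly, prepare and recover the coacervates aseptically from sterile components.

On dosing day, match groups by protein measured in the final filtrate, before adding alum. Record activity per microgram separately, since dosing by activity would mask damage. Keep phosphate low, confirm similar adsorption in both groups, and save an aliquot of each preparation.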